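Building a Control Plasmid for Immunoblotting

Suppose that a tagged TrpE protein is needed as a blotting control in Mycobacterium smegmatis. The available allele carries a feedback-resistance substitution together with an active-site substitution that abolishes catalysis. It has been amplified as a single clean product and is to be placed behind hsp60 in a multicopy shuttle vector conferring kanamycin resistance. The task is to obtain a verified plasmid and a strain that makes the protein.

The colonies on a cloning plate descend from cells that both acquired a plasmid and tolerated whatever it expressed. Since hsp60 is active in E. coli, an insert behind it can influence which clones appear. Catalytically active, feedback-resistant TrpE may prevent recovery altogether, even on rich medium and without its partner subunit. The suspected cause is unchecked conversion of chorismate to anthranilate, and the remedy is to introduce the ligation directly into the mycobacterium and confirm the clones there.

The present allele, however, encodes an enzyme that cannot catalyze the reaction. Loss of feedback control has no metabolic consequence when there is no activity to control. The conventional route is therefore appropriate, and it offers faster screening and plentiful DNA.

1. Cut the vector and insert with two enzymes that leave incompatible ends, and purify both fragments.
2. Ligate at about three moles of insert per mole of vector. Set up a second reaction without insert to measure background.
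3. Transform DH5α, allow an hour of recovery, and incubate overnight at 37 °C on LB containing 50 µg/mL kanamycin.
4. Test about six colonies by PCR across a vector-insert boundary. Prepare plasmid from positives and check their restriction patterns.
5. Sequence the promoter, tag and whole gene, confirming that both substitutions are present.
6. Electroporate the verified plasmid into M. smegmatis, using a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω. After about three hours of recovery, select on 25 µg/mL kanamycin for three to five days.
7. Blot a lysate for the tag, with an empty-vector strain in the neighboring lane.

If the E. coli plates are bare, begin with the ordinary checks. Test the competent cells with intact vector, and then examine the ligase and the digests.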